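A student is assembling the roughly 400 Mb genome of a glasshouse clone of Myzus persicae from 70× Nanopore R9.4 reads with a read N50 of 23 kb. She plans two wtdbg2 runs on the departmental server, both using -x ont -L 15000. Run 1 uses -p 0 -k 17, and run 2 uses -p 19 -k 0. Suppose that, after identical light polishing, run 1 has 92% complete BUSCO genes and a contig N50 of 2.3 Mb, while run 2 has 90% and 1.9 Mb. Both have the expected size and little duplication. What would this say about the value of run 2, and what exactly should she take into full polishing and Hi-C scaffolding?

Run 1 leads on both summaries, but neither records where an assembly succeeds. BUSCO pools genes into a percentage, so 90% need not be a subset of 92%. Likewise, N50 describes contig lengths without saying whether two assemblies break in the same places. These figures rank the runs without showing that the second is redundant.

The settings give a concrete reason to expect differences. Run 1 seeds alignments with ordinary 17-mers, while run 2 uses homopolymer-compressed 19-mers. Compression tolerates the run-length errors common in R9.4 reads, but discards distinguishing sequence, particularly in an AT-rich aphid genome. Each run can therefore find overlaps that the other misses. Both will fail at sufficiently long repeats, yet two similarly good assemblies should bridge some of each other's remaining breaks. Hi-C can order contigs across those breaks but cannot supply the missing sequence.

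The two-point BUSCO difference is weak evidence against run 2, because residual indels after light polishing can disrupt gene recognition. The 15 kb cutoff is not troubling, since a 23 kb read N50 means that more than 35× survives. Expected size and low duplication also argue against either run being inflated by separate haplotypes.

The real cost of combining them is the risk of importing a misjoin or joining through a repeat, either of which would flatter N50. Long, unique overlaps limit that risk, and the existing reads can test the new junctions cheaply.

Run 2 is probably valuable as a source of complementary joins. She should merge the assemblies with quickmerge, using run 1 as the backbone, and take that merged assembly into full polishing and Hi-C scaffolding. Require long, unique overlaps and retain only new joins supported by spanning reads. I am fairly confident contiguity will improve, though less sure by how much.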